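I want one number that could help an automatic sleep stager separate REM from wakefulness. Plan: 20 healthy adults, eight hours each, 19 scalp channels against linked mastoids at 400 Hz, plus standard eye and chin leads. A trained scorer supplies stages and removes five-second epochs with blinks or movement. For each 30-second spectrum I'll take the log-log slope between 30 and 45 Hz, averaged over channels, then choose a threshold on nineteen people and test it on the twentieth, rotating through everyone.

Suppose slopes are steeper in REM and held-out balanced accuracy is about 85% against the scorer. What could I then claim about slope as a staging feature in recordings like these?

I could claim that the 30–45 Hz slope alone separates REM from wakefulness with about 85% balanced accuracy, against 50% by chance, in unseen healthy adults recorded and cleaned this way. Each threshold was chosen without the test person's data, so the figure estimates performance in a new sleeper.

Could the slope partly reflect muscle? It could, since tonic cranial muscle activity survives movement rejection, flattens this part of the waking spectrum and largely disappears in REM. That would matter if I were claiming a cortical mechanism. A staging feature only needs to follow the stage reliably, and loss of muscle tone is a defining property of REM, which is why the scorer uses the chin lead. Any muscle contribution pushes in the helpful direction and will also be present in similar recordings, so it takes nothing from the accuracy.

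I'll report slope as a useful single feature for REM versus wake, with steeper values indicating REM, and give the threshold and the spread of accuracy across the twenty people.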